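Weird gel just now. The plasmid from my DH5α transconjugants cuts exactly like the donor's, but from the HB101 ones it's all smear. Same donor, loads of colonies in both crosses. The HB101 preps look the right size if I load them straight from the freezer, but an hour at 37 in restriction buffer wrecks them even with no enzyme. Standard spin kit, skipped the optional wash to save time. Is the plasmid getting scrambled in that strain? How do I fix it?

Your plasmid is almost certainly fine, and the smear is endonuclease I carried through the prep. HB101 is endA+, whereas DH5α is an endA1 mutant, and the optional wash is the step that removes this nuclease. It needs magnesium, so the DNA survives in the freezer and is degraded once you warm it in restriction buffer. A rearranged plasmid would give different but discrete bands, and would survive your incubation without enzyme.

Repeat the preps with the wash included. In a Qiagen kit, that is 500 µl of Buffer PB before the usual PE wash. Use only 2 to 3 ml of a 12 to 16 hour LB culture per column, since more cells bring more nuclease. If low copy number forces you to use more, scale up the lysis buffers and do the PB wash twice. Elute in 10 mM Tris with 0.1 mM EDTA, which won't interfere with digests.

You can also rescue the frozen preps. Add five volumes of PB, bind to a fresh column, and do both washes. If the plasmid is above roughly 50 kb, phenol/chloroform extraction followed by ethanol precipitation will usually recover it better. Keep the samples cold and away from magnesium until they are clean.

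To check the fix, run the cleaned DNA untreated, after an hour at 37 °C in buffer alone, and digested, with the donor digest alongside. Include an old HB101 prep in buffer as a positive control for the smear. The cleaned DNA should survive the buffer and cut like the donor's. Your buffer and water are unlikely culprits, provided the DH5α digests used the same stocks.

If some smearing persists, extract with phenol/chloroform and shorten the digest to 15 minutes with a fast enzyme. For sequencing or repeated preps, it is easiest to use the DH5α transconjugants you already have. The HB101 ones remain perfectly usable for further matings, so there's no need to repeat the cross.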